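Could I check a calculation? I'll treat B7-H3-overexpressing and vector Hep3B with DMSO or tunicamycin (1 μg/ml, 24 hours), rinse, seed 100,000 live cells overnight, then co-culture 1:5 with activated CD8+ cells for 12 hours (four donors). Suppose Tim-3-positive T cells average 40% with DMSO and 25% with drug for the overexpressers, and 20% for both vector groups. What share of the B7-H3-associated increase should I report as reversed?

The B7-H3-associated increase is the gap between overexpressing and vector cells under the same treatment. With DMSO, that gap is 40 minus 20, or 20 percentage points. With tunicamycin, it is 25 minus 20, or 5 points. The drug therefore removes 15 of the original 20 points.

One possible distortion is tunicamycin carrying over into the co-culture and acting on the T cells, since Tim-3 is itself a glycoprotein and its expression depends on activation. To explain the result, carryover would have to lower positivity by more than a third. The rinse, reseeding and overnight interval should limit exposure, and an effect that large should also appear with drug-treated vector cells. Those remain at 20%, so carryover is an unlikely explanation.

Another is that tunicamycin causes ER stress and blocks N-glycosylation generally, which could leave fewer or less functional tumour cells. Seeding equal live numbers removes much of the difference in cell number, and the unchanged vector value argues against a large general change in T-cell stimulation. Selective loss of the overexpressers would have to be substantial to account for the drop, and nothing given suggests it. The drug's breadth does limit the mechanistic wording, because the experiment does not isolate the glycans on B7-H3 itself, but it does not alter the calculation.

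The share to report is 75%, calculated as (20 − 5)/20. Suitable wording is that tunicamycin pretreatment reversed 75% of the B7-H3-associated increase in Tim-3-positive CD8+ cells, reducing the excess over matched vector controls from 20 to 5 percentage points.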